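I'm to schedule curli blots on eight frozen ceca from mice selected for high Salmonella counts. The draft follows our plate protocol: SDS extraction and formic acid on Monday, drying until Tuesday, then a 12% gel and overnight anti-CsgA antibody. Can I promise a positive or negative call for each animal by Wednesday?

Sparse colonization is the obvious worry, but these animals were chosen for their heavy loads.

What bothers me is borrowing the timing from accessible material for an embedded target. Anything the reagent fails to reach goes unreported. Fluorescent receptor tags in lysosomes can stay dark until the membranes are opened, possibly because trapped acidity persists despite neutral buffer outside.

Cecal debris might similarly keep my acid out. Certainly one treatment can leave tissue curli in the well, so Wednesday's negatives could be false.

I'll promise next week instead. Releasing monomer and dimer calls for three rounds, a little over three days altogether. Each pellet gets 500 µL of fresh 90% formic acid in the hood, an hour at −80°C and 24 hours of lyophilization per round. I'll transfer the stacking gel and wells too, and keep spare days to re-treat any sample whose signal hasn't left the well.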